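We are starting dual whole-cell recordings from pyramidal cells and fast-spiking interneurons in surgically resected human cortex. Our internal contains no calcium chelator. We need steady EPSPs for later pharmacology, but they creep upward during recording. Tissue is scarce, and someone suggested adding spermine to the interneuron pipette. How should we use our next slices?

Replace one partner at a time. Keep an interneuron for at least 45 minutes, then patch a fresh connected pyramidal cell. Do the reverse in other pairs. The replacement that restarts the creep marks its probable source, so time baselines from that cell's break-in and wait for a plateau.

Spermine presumes a postsynaptic cause. In rat layer 5A, even chelator-free presynaptic dialysis seems to boost release, almost doubling EPSPs within half an hour while lowering failures and paired-pulse ratio. Yet rat layer 2/3 is stable, so you cannot safely borrow either explanation for human tissue.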